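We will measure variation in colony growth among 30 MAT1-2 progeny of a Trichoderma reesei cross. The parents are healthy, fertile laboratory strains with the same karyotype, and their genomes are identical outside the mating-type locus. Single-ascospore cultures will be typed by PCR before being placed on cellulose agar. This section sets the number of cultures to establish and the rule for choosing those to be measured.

The sample size will be based on ordinary 1:1 segregation. That expectation fails when the mutagenized strain RutC30 is crossed with A2, where MAT1-2 forms only about a quarter of the recovered offspring. It also needs checking in other crosses that bring in mutagenesis, rearrangements or divergent backgrounds. Our parents, however, have matching chromosomes and differ at the mating-type locus alone. No linked damage or difference between lineages can segregate, so a preliminary round of typing is unnecessary.

With an expected fraction of 0.5, obtaining 30 MAT1-2 progeny takes 60 viable cultures on average. To allow for chance, we require N/2 − 1.645 × √N/2 to be at least 30, where N is the number of cultures. A total of 75 meets this condition and gives about 95% assurance.

Germlings will be transferred without regard to size, so that picking does not narrow the variation in growth. We will establish 75 cultures, type them with the parents as controls, and draw 30 of the MAT1-2 cultures at random for measurement.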